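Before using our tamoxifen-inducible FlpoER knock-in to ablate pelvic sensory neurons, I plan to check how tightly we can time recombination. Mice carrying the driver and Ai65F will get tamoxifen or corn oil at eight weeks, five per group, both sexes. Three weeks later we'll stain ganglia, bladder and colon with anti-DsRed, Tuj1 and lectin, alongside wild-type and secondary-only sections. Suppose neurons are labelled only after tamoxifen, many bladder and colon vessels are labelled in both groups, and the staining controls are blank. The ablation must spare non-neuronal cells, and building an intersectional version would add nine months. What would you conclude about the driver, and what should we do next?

A cell in a bladder vessel wall carries the Ai65F reporter from conception, with a strong CAG promoter driving transcription into a stop cassette for eleven weeks after birth. It could turn red without tamoxifen in two ways. If it or an ancestor expressed FlpoER, a little enzyme might have entered the nucleus and removed the cassette permanently. Alternatively, the cassette might be intact but allow a little tdTomato expression, which anti-DsRed then amplifies into convincing labelling. CAG is very active in muscle, including vascular smooth muscle, so such a leak could appear in vessels while neurons stay dark.

Your controls cannot separate these histories. Blank wild-type and secondary-only sections exclude autofluorescence and nonspecific antibody binding, but wild-type mice have no reporter to leak, and secondary-only sections lack the antibody that would reveal it. Both treatment groups carry driver and reporter together. Tamoxifen carried over through bedding or needles is an unlikely explanation, because it should also have labelled some neurons in the oil group.

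The result would therefore show that neuronal recombination depends on tamoxifen, while leaving the source of the vascular signal open. That distinction decides the project. Real recombination in vessels could activate an ablation allele there and damage the organs you want to study, whereas background from Ai65F would disappear once that reporter was left out of the cross. Neither starting ablations nor spending nine months on a new line is justified yet.

Next, stain bladder and colon from a few age-matched Ai65F mice that lack the driver, alongside your oil-treated sections and with identical imaging settings. Use animals from the reporter stock, so that they cannot have inherited an allele already recombined by Flp. If their vessels are labelled at similar frequency and brightness, attribute the signal to the reporter and proceed with the existing driver. If their vessels are blank, or the driver clearly adds labelled cells, conclude that FlpoER recombines outside neurons without tamoxifen and build the intersectional version.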